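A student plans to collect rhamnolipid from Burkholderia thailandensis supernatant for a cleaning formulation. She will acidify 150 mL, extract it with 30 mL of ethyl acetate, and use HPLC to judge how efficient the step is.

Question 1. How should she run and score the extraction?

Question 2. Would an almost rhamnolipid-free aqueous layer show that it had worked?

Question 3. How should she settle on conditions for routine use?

Answer 1. Start at pH 3, save any interphase between the liquids, and divide the rhamnolipid mass in the clear solvent by the starting mass, using measured volumes.

Answer 2. It would not. With recombinant P. putida, the water empties while roughly a third to three quarters misses the solvent. Even pH 3, which minimizes the interphase there, loses product.

Answer 3. Her organism may behave differently. She should extract triplicates at pH 3 and her usual pH, assay water, solvent and interphase, and adopt the pH delivering more into the solvent.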